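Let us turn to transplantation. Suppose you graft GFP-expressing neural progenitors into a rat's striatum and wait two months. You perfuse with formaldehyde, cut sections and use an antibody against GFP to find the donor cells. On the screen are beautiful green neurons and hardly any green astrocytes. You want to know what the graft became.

Answering "mostly neurons" could erase a whole donor population. In fixed brain, astrocytes containing GFP can stain feebly beside bright neurons, probably because fixation conceals epitopes. So, before blocking, give alternate sections 15 minutes at 80°C in 0.1 M Tris, pH 8.0, plus 50 mM glycine. Leave the intervening sections unheated, then stain and image everything identically. If additional GFP-positive astrocytes emerge while heated, ungrafted brain stays dark, your ordinary stain was missing them. The evidence is narrow and may not extend to grafts, which is why you run both.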